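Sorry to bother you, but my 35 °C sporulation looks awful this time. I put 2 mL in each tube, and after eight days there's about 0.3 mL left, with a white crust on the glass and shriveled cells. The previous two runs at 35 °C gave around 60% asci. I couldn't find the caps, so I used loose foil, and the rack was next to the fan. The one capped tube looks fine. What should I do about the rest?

I'd discard the dried tubes and start again with caps. Loose foil beside the fan let about 85% of the water evaporate, concentrating the medium nearly sevenfold, which explains the crust and shriveled cells. With a healthy capped tube and two good earlier runs, there's no reason to suspect your strain or the temperature.

Topping them up won't rescue the measurement, because you can't separate the effects of heat from those of salt stress. Score the capped tube now, and if its volume is still near 2 mL, keep it as one valid replicate. Record the others as lost to evaporation.

For the repeat, start from fresh precultures and change just a few things:

- Use the same caps as before, in the vented position, since sporulation needs oxygen. If they're still missing, use tilted 50 mL conical tubes with the lids slightly loose and taped in place, and use those for the controls too, since aeration will differ.
- Move the rack away from the fan and, if the incubator allows it, add an open tray of water.
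- Weigh each tube at the start and every two days. A loss of 0.1 g is 0.1 mL, and once a tube is down that much, replace it with sterile water. Adding medium would only build up more salt.
- Count asci on days three and five as well as eight, so a late mishap doesn't cost you the whole run.

If any dried tube holds something irreplaceable, there's a good chance of recovering it, because spores tolerate drying well. Add sterile water gradually back to 2 mL, let the crust dissolve for about half an hour, then spin down and wash once. Streak a little on YPD, spread the rest on a second plate, and give them two to four days at the strain's usual growth temperature. Check markers and mating type before reusing the colonies, since they could be either the original diploid or its meiotic progeny.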